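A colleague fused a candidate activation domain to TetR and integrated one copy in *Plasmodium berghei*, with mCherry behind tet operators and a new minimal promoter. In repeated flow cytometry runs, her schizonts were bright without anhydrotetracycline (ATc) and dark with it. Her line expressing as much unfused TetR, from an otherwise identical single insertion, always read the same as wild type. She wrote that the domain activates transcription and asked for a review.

Data like these arise when a protein bound at the operators drives the reporter and ATc releases it. The drug removes TetR and the domain together, so crediting the domain is a mistake wherever TetR drives expression by itself, as it can in *P. berghei*. Only the excess over a matched, single-copy TetR-only line belongs to the domain. Her unfused line is that control, and it gives nothing above autofluorescence. The excess is therefore the whole signal above wild type, and her conclusion stands as written.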